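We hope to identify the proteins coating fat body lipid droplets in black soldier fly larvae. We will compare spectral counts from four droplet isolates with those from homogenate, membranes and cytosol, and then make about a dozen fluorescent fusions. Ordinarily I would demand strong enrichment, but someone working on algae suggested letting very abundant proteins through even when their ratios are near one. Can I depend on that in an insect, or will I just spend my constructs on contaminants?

You can depend on it to keep abundant proteins from being discarded untested, but not to tell you which are on droplets.

Without it, you risk losing a leading candidate. The major droplet protein of the alga Lobosphaera incisa is abundant in the droplet fraction and essentially unenriched over the controls, yet its fusion localizes to droplets in tobacco pollen tubes. An enrichment requirement removes it. That precedent is one algal protein, with a resemblance to known coats, so your fly's coat proteins could prove to be enriched in the ordinary way. Abundant, flat proteins with no such resemblance can fail the test. I would proceed as follows.

1. Establish that the isolation worked. Look for enrichment of several expected droplet proteins and depletion of cytosolic and mitochondrial markers. A large amount of perilipin is not sufficient evidence. If a coat protein is flat while the other markers separate, keep the isolates and do not use its ratio to place a cutoff. If nothing separates, make new ones.

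2. Start from proteins with at least two peptides, found in all four isolates. Divide their counts by protein length and admit the top 10%, whatever their enrichment. You could also admit anything enriched more than tenfold over any control, detected only in droplets, or homologous to lipid-related proteins. The algal criterion of induction by nitrogen starvation does not fit your design. Do not demand a hydrophobic anchor, which droplet proteins can lack.

3. Limit the cost through your choice of constructs. My initial bet would be nine or ten for abundant proteins that are enriched or coat-like, and two or three for abundance alone. Strong enrichment does not guarantee that a scarce protein will localize.

4. Compare each fusion with a neutral lipid stain. Drosophila cells would be convenient, but could target proteins differently, so confirm important hits in your larvae.

Use the abundance route, and if an abundant perilipin-like protein is flat in isolates that otherwise separate, put it in your first batch of fusions.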